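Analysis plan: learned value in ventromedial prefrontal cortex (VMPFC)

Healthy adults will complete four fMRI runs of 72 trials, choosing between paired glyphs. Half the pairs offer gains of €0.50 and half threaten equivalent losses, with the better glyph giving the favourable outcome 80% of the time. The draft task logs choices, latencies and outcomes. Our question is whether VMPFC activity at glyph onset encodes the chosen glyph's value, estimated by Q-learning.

Because confidence accompanies chosen value and also correlates with VMPFC activity, a value-only model could misattribute the signal. We will therefore add a confidence rating (50–100%) after every choice, before feedback.

Both variables will be z-scored within participant and run, across conditions, and will jointly modulate a single glyph-onset regressor with serial orthogonalisation off. Coefficients from an independent VMPFC mask will be tested against zero and compared by paired t-test. We will conclude that value is coded beyond confidence only if its coefficient remains significant. A null will not establish absence.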